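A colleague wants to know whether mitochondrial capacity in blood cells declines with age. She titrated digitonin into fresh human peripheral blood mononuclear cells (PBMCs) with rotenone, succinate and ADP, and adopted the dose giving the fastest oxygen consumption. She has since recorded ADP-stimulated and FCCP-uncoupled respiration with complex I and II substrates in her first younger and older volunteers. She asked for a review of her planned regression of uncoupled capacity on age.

The regression should wait until the digitonin dose is validated. In PBMCs that titration is biphasic, and its peak lies at a dose that depresses uncoupled capacity (E) in the full protocol. An age trend could therefore reflect detergent sensitivity.

She should first divide E by ADP-stimulated capacity (P) in each run, after subtracting the residual rate following rotenone and antimycin A. Healthy PBMCs should give about 1. A lower ratio suggests overdose, because electron transfer capacity cannot be less than the respiration it just supported. FCCP overshoot and oligomycin above 50 nM must also be ruled out.

Next, she should run the full protocol on healthy control cells at 2, 3, 4, 5 and 6 µg/million cells, one dose per chamber. The right dose gives E/P nearest 1 with both rates high. Too little underestimates P, while too much lowers E and then both rates.

Runs with E/P or P/E below 0.8 should be flagged and any exclusions reported. If her dose proves excessive, she needs fresh measurements before modeling age.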